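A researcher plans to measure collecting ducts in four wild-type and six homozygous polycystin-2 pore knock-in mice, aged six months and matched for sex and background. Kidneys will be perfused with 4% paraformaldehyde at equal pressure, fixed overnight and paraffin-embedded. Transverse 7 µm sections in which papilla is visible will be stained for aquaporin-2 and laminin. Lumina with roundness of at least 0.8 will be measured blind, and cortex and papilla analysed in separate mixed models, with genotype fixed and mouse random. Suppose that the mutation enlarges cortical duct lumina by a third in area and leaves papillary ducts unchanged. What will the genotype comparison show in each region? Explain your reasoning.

A one-third increase in area corresponds to about 15% in diameter, so a cortical lumen roughly 20 µm across would widen to 23 µm, which light microscopy readily resolves. Equal perfusion pressure and shared processing should distend and shrink both genotypes similarly.

Section angle deserves a check, since oblique cuts exaggerate area. If roundness is the ratio of minor to major axis, the 0.8 threshold limits that inflation to 25%, and the average will be smaller. Wall overlap within a 7 µm section works in the opposite direction. Both effects apply to both genotypes and largely cancel in the comparison. Many papillary ducts will be cut lengthwise and excluded, which reduces their count without creating a genotype difference.

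The other question is whether the effect exceeds variation between animals. With a rough between-mouse variation of 10–15%, groups of four and six give a standard error of about 0.06–0.10 for the difference in log area. The effect is 0.29 on that scale, or three to four standard errors, against the roughly 2.3 needed for significance. Variation would have to approach 20% to make detection an even bet. Separate models also prevent the much larger papillary lumina from swamping the cortical change.

The comparison should therefore show cortical lumina about a third larger in area in the knock-in mice, probably with a significant genotype effect. The papillary estimate should lie near zero, with no significant effect and a confidence interval showing how large a change can be excluded.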